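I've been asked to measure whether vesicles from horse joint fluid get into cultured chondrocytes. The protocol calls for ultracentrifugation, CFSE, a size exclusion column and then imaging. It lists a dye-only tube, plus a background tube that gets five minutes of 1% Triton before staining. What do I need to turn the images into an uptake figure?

I need evidence that the background tube is empty. Ultracentrifuged 231-Br vesicles treated this way still make puncta, with no clear dimming, and mine might too. Be it vesicles or aggregates, subtracting such material could erase my signal. I'll compare matched mock and Triton halves by particle count, fluorescence and electron microscopy, then image equal volumes on replicate wells. If signal lingers, I'll see whether longer, stronger lysis helps and recheck. Unless it reaches the dye-only level, I'll skip subtraction and write "cell-associated CFSE-labeled material" until I know its source.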